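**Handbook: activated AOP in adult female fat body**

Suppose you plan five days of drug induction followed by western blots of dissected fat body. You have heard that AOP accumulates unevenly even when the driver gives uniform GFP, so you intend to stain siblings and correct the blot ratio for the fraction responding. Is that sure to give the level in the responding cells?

No. Staining does reveal the responding fraction, but the corrected ratio is an estimate that has to pass a check. Activated AOP accumulates strongly in roughly a quarter of nuclei despite uniform GFP, and blots average over that difference.

1. Stain AOP in several induced and uninduced siblings, because your dose may give a different fraction.

2. Find nuclei by DAPI to avoid missing faint cells. Compare distributions and score the fraction, f, at several thresholds to see how stable it is.

3. Measure responders' whole-cell signal against uninduced cells, because nuclear signal need not track total protein.

4. Try R = [B − (1 − f)r]/f to remove the other cells' contribution. B is the blot ratio, r is those cells' level relative to baseline, and cell sizes and baselines are assumed similar.

5. Compare R with step 3, since unnoticed weak induction pushes it up and unresponsive contaminating tissue pulls it down.

Report R if they agree. If they disagree, give only the tissue average, f and the distribution.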